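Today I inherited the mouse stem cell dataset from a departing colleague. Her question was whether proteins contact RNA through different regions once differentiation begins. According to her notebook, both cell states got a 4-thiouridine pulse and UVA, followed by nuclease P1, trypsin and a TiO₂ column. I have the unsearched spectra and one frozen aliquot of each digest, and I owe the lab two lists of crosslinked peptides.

My first move is to put +385.9916 Da beside +306.0253 Da in the modification table. The lighter one is what P1 ought to leave, namely 4-thio-UMP after H₂S loss. The heavier one has a second phosphate and could well be my biggest source of matches. If I trusted the enzyme's textbook products, both lists might be badly incomplete, and adding dinucleotides would not repair them.

I'll set both as cleavable, on any amino acid, with up to three missed cleavages and no protein phosphorylation. I can't assume that a pattern from yeast carries over to mouse, so I'll break down the hits by adduct in each state.

Differentiation also changes phosphorylation, and a phosphopeptide bearing the lighter adduct would mimic the heavier one exactly. That gives me a use for the frozen aliquots. Half of each gets lambda phosphatase, which should remove protein phosphates and barely touch nucleotides. I'll verify phosphopeptide loss in its own search, then see whether the +385.9916 matches remain. Before reporting any particular site, I also want several fragments ruling out phosphoserine, phosphothreonine and phosphotyrosine.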